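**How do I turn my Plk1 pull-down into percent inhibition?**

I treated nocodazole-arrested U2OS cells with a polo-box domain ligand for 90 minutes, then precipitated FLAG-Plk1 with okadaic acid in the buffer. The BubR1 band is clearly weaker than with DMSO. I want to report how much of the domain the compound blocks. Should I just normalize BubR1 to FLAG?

**Best answer:** Measure phosphorylated PBIP1/CENP-U, which Plk1 primes itself, instead. BubR1 needs Cdk1 priming and can lose a third to over half of its recovery without direct competition, despite nocodazole and okadaic acid, probably because inhibiting Plk1 lowers Cdk1 activity.

Divide background-subtracted, slow-migrating PBIP1 by precipitated FLAG to get R. Apparent inhibition is 1 − R(compound)/R(DMSO). Confirm that shifted PBIP1 persists in the input.

Results differ between labs, so check both partners using a compound-resistant Plk1 that still binds phosphopeptide. Anything lost from fully resistant bait is indirect or off-target.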